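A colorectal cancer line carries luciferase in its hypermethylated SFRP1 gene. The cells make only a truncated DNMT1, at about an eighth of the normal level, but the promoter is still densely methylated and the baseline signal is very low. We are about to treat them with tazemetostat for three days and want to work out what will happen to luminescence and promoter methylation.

A dark reporter reflects both DNA methylation and histone-modifying repressors, which DNMT1 helps recruit. Scarce, truncated DNMT1 can maintain methylation while probably recruiting those repressors poorly. Dense methylation therefore cannot establish that silencing is intact, and inhibiting the remaining EZH2 can be enough to release the gene.

It follows that treated signal divided by vehicle signal may reach roughly tenfold or more with methylation unchanged, while parental cells respond weakly. The recruitment step is hypothetical and the evidence covers one allele in one background, so treat parental cells alongside and bisulfite-sequence the promoter.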